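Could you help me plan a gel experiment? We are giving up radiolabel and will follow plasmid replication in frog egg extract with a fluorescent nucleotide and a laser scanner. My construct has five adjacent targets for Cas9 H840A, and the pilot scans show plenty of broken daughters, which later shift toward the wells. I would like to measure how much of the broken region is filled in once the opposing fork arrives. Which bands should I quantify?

Your broken daughters arise when a fork runs into a nick, and the upward shift shows that they are processed into larger molecules. That can happen without synthesis across the region ever finishing. Five adjacent Cas9 targets break forks efficiently, but they can hold completion at the no-repair level, whatever label you use. Cas9 probably stays bound and gets in the way, although this is unproven. I would therefore change the construct first.

1. Rebuild it with one target, and check that the guide does not recognize your loading control. You will get less collapse, but repair should become detectable.
2. Add the nickase complex for the final ten minutes of licensing, with nuclease-dead Cas9 in a parallel reaction. Plan about six replicates, because single targets are noisy.
3. Scan undigested early samples and calculate the collapsed fraction, f = 2L/(L + C), from the linear (L) and circular (C) monomers. Fast repair makes this an underestimate.
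4. At about two hours, recover the DNA with phenol–chloroform. Columns would lose the large products.
5. Digest it, divide the fragment spanning the target by a control fragment, and divide that ratio by its counterpart in the nuclease-dead reaction.
6. Test whether the result exceeds 1 − f/2, adjusted for replication efficiency. If f were 0.3, you would see 85% of the control signal with no repair at all.

If you do not need Cas9, there is a cleaner route. Alternate six tet operators with five Nb.BsmI sites, all nicking one strand at 23 bp intervals. Nick in vitro, gel-purify the circles, and prebind Tet repressor for an hour. Put repressor in the extract too, omitting it entirely from the no-collapse control. It inhibits resealing without stopping forks, so expect nearly complete collapse with repair intact. Then follow steps 3 to 6 against that control, counting slightly shortened fragments because repair often deletes repeats.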